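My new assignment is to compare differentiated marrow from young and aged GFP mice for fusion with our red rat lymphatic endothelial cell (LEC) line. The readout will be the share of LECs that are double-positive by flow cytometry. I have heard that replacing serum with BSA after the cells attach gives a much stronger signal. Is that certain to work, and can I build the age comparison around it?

Yes, the switch raises the double-positive fraction with differentiated mouse marrow, to around a tenth of LECs with at least one rat line. Staying in 10% FBS leaves few candidates, so I could end up comparing two values near background. I can't assume the same response from every LEC line or from aged marrow, and the fraction doesn't tell me how many viable hybrids I will have.

I need to differentiate both groups first, because fresh marrow gives little signal. They will get three days of CSF-1 on fibronectin, and the adherent cells will get another three of CSF-1 plus IL-10, each at 10 ng/mL.

Next I'll combine 50,000 marrow cells and 50,000 LECs in 1 mL per well of a 12-well plate, using DMEM with 10% FBS overnight. Three DPBS rinses will clear the serum. Then comes the step that matters most: five days in serum-free, low-glucose DMEM with 10 mg/mL low-endotoxin, fatty-acid-free BSA. I won't substitute endothelial medium or keep refeeding, as I have no assurance that the signal would hold.

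On the first run, I'll put both age groups and LEC-only wells through BSA and 10% FBS side by side. With Hoechst and a viability dye added, I'll count live LECs and double-positive cells in each well. I'll also look at 50–100 double-positive cells per age group, using starved LECs for reference. If starvation kills LECs, a difference in debris uptake could masquerade as an age effect on fusion, even among live singlets.

If I see red confined to puncta, or a percentage that rises without the count, I'll tally only confirmed hybrids and explore shorter starvation or low serum. If BSA gives more double-positive cells, mostly with multiple intact nuclei and both labels filling one cytoplasm, I'll run the whole age comparison with the switch.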